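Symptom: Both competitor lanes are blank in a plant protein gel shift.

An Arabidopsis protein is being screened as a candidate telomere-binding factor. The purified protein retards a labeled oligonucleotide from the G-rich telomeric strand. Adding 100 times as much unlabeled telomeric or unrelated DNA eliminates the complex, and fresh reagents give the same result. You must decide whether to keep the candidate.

Possible cause: The assay may be working normally. Weakly bound DNA can outcompete a probe through sheer quantity, even when the protein is highly selective. The protein might also favor the C-rich strand.

Action: Keep the candidate for now. Obtain direct binding curves, for example by surface plasmon resonance, for the G-rich strand, the C-rich strand, the duplex, and scrambles of the same length and composition. Compare apparent dissociation constants, and call binding nonspecific among these DNAs only if the values are similar. Telomere binding in cells requires separate evidence.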